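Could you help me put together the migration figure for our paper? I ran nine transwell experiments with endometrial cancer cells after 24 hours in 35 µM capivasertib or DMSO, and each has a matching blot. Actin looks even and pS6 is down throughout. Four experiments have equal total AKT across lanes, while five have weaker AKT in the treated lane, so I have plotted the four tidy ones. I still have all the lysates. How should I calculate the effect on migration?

Put the five omitted experiments back under consideration, and judge all nine by downstream inhibition. A day of an ATP-competitive inhibitor at this concentration can lower AKT protein. Weaker AKT with reduced pS6 and steady actin fits successful treatment, so your selection may distort the migration effect. The other four remain eligible, since AKT loss is not obligatory.

1. Probe the saved lysates for pPRAS40, because pS6 reports on AKT indirectly.

2. Normalize each band to actin and express it relative to its DMSO partner.

3. Run about three separate pilots with replicate DMSO samples and a viability assay. Derive cutoffs without consulting the migration counts. Establish which way pAKT moves, as it generally goes up but can go down.

4. Keep every evenly loaded experiment that meets the pS6 and pPRAS40 cutoffs, and disclose that you revised the rule after collecting the data.

5. Average the log treated/DMSO migration ratios, then back-transform the mean and its confidence interval.

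Describe the result as an effect of capivasertib, since these blots cannot establish AKT specificity at 35 µM.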